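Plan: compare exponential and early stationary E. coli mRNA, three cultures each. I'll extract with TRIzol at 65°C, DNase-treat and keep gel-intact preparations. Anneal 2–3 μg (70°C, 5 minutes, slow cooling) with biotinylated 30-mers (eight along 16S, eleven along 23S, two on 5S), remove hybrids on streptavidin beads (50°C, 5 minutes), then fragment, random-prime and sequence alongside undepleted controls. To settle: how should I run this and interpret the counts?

The straightforward reading is that depletion removes most rRNA, leaving mRNA counts that report relative expression between the phases.

Structured or broken rRNA could escape capture and pile up in the reads. However, the preparations are gel-intact, heating opens structure, and probes lie roughly every 200–260 nucleotides along 16S and 23S. Fragmentation comes after capture, so one good hybrid can remove a whole molecule. Whatever escapes maps to rRNA and gets discarded, costing depth without changing the ratios among mRNAs.

I'll process both phases together, with probes in excess over rRNA and bead capacity in excess over probes, aiming for roughly 5–10 million non-rRNA reads per library. I'll exclude rRNA and tRNA before normalising, then analyse gene counts in DESeq2 with three biological replicates per phase and a 5% false discovery rate. The undepleted controls will show depletion efficiency and whether well-covered mRNAs keep their proportions.

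The straightforward reading holds: fold changes describe each transcript's abundance relative to the mRNA pool, rather than its copies per cell.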